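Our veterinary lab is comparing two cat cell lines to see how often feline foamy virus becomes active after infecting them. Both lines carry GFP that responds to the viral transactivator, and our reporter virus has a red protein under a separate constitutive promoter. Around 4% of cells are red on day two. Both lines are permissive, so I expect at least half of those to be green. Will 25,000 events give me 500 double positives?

I would budget five times that. Your red promoter works independently of the transactivator, so it can label silent and defective genomes, which may be the majority even in permissive cells. Provisionally assume that one red cell in ten is green. The total needed is your target divided by both fractions, or 500/(0.04 × 0.1) = 125,000 events. That tenth is borrowed from limited evidence in human cells, so measure it in each cat line at low multiplicity and resize. Keep your present marker, because one tied to the transactivator would conceal the inactive infections.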